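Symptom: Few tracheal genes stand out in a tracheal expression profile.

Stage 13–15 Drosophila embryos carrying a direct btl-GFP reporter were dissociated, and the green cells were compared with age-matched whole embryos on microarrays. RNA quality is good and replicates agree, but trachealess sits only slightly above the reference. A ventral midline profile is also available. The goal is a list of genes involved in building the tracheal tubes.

A sorter selects by brightness, without the anatomical cues that let you pick out trachea under a microscope. The btl enhancer is also active in amnioserosa, lateral ectoderm and endoderm, besides the familiar midline. Expect a mixture with only around twofold trachealess enrichment. Subtracting your midline profile leaves three unwanted tissues behind.

1. Replace btl as the sole label if the profile must be tracheal. Try another enhancer, or two labels overlapping only in trachea, and validate either choice as below.
2. Image the exact construct at high gain through entire embryos at stages 13, 14 and 15. Record every fluorescent tissue.
3. Make pilot sorts with loose, medium and strict gates. Measure sorted-to-embryo ratios by qPCR for trachealess, single-minded for midline, a marker of each other labelled tissue, and twist for unlabelled mesoderm.
4. Read the ratios as a set. A trachea-exclusive transcript is enriched by roughly p/f, where p is the tracheal share of sorted RNA and f its share of embryo RNA. If f is a tenth, a pure sort gives about tenfold. Expression elsewhere and array compression reduce this, so trachealess alone cannot give purity. Lingering twist suggests carryover, which stricter gates may reduce. Other tissues' markers rising as much as trachealess call for a new label.
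5. Bin the profiled genes in log2 signal steps of about 0.5. Using in situ annotations, count tracheal, ubiquitous, other-tissue and unexpressed genes per bin. The last group may include staining false negatives.
6. If enrichment remains low, call the cells reporter-positive and stain candidates to locate them. The mixture can still serve for comparing mutants with controls.

The evidence is limited to one reporter and does not separate label breadth from gating and measurement effects, so let your pilot decide. Check btl-GAL4 likewise before sorting on it. You can keep using btl for imaging.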